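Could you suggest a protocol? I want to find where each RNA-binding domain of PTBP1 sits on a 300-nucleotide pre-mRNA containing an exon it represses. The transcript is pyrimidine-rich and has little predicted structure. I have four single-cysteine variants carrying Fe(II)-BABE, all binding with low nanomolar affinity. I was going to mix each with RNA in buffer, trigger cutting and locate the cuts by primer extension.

Add dilute nuclear extract. PTBP1 will bind weak sites all along naked RNA, scattering its cuts. Extract proteins probably cover those sites, which can outweigh the radicals they scavenge.

Heat the RNA briefly to 95°C and snap cool. Use it at 0.1 µM in 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂, with 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Try 0.9 and 1.2 µM conjugate, since a dose that saturates pure RNA may fall short here.

Incubate for 30–45 minutes at 30°C, chill, and cleave for 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% H₂O₂. Stop with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol.

After primer extension, normalize to invariant bands and divide by a mock-conjugated cysteine-free control in the same extract. Ratios of 2 or more are strong, while 1.2–2 needs replication.

The supporting evidence is only qualitative, so also run extract-free reactions and keep whichever condition gives higher reproducible ratios.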